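To collect B cells with mutated antibody genes, immunologists usually sort for the marker GL7. Some mutated cells lack it, probably because they are becoming plasma cells. Ignoring GL7 admits unmutated cells, so a second signal, a bright Blimp-1 reporter, is used to rescue the right ones. A standard badge can thus exclude a whole class of true members.

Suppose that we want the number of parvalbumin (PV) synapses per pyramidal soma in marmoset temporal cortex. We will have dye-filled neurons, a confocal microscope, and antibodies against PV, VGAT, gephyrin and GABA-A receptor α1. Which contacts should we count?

Again we must choose a badge, and members without it will go uncounted.

- GL7 matches gephyrin, the customary marker.
- Missed B cells match gephyrin-poor synapses.
- Unmutated cells match boutons that merely touch.
- The reporter matches receptor staining.

Requiring gephyrin might understate innervation and favour large terminals. On mouse neocortical somata, 20–35% of verified inhibitory synapses can lack it. Even that finding varies between labs, so in marmoset it is a suspicion to test.

Count PV/VGAT boutons with α1 between them and the soma, setting distance limits against shifted images. Annotate gephyrin afterwards. Then take some gephyrin-negative contacts to serial electron microscopy, which should show whether they are synapses on that cell.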